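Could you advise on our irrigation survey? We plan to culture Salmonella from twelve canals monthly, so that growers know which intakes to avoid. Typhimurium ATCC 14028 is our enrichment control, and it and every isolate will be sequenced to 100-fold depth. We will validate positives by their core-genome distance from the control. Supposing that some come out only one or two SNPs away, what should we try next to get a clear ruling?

Most people would blame thin sequencing, but 100-fold depth is ample for calling SNPs. I would look instead at your use of resemblance to a standard as evidence of where something came from. That works only if the standard's close relatives all live indoors. A strain sent to laboratories everywhere can have descendants outside that look just like it, possibly because they escape repeatedly and die out before changing much.

Your control is such a strain, and its descendants occur in rivers and on produce. If you validate only the distant isolates, you could erase true positives and recommend an intake that carries Salmonella.

A near-exact match to 14028 doesn't establish contamination, and no tighter cutoff will help. Laboratory stocks commonly differ by about three SNPs, while many field isolates match stocks exactly. Turn next to the bench records, and see whether the control and that sample were handled together. Then compare whole assemblies, after removing contaminating DNA. Engineered markers indicate laboratory origin, and newly acquired natural plasmids or prophages favour time outside, though usually you will find neither. Ask whether laboratories that don't use the strain have recovered it nearby. Above all, send fresh canal water for independent culture, and list the intake as provisionally positive, source unresolved, while you wait.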